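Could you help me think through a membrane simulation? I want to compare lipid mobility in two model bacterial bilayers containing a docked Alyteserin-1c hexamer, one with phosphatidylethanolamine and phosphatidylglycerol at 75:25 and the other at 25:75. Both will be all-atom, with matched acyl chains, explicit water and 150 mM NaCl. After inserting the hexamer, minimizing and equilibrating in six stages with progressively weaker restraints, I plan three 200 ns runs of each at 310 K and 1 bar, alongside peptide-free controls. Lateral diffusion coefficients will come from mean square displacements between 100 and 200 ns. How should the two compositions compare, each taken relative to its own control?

A membrane-spanning hexamer obstructs diffusion and slows the lipids touching it. Alyteserin-1c is cationic, so its lysines should also hold phosphatidylglycerol headgroups, with more such contacts available at 25:75. Dividing by each control accounts for baseline differences, including phosphatidylethanolamine hydrogen bonding and sodium binding.

One concern is continued relaxation after insertion. To distort the comparison, it would have to move many lipids by an amount approaching their diffusive displacement, roughly 1.5 nm over 100 ns. Local packing and membrane area usually settle within tens of nanoseconds, so staged equilibration plus 100 discarded nanoseconds should remove most of this drift. Slower helix rearrangement and lipid sorting may continue, but mainly affect the nearest shell. Stable membrane area and similar slopes in both halves of the window, after removing leaflet centre-of-mass motion, would confirm this.

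Both bilayers should therefore show lower mobility than their controls, probably with the larger fractional decrease in the phosphatidylglycerol-rich membrane. A rough expectation is slowing by ten to a few tens of percent, depending on the peptide-to-lipid ratio and concentrated near the hexamer. The difference between compositions should be smaller than that shared slowing, because obstruction operates in both.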